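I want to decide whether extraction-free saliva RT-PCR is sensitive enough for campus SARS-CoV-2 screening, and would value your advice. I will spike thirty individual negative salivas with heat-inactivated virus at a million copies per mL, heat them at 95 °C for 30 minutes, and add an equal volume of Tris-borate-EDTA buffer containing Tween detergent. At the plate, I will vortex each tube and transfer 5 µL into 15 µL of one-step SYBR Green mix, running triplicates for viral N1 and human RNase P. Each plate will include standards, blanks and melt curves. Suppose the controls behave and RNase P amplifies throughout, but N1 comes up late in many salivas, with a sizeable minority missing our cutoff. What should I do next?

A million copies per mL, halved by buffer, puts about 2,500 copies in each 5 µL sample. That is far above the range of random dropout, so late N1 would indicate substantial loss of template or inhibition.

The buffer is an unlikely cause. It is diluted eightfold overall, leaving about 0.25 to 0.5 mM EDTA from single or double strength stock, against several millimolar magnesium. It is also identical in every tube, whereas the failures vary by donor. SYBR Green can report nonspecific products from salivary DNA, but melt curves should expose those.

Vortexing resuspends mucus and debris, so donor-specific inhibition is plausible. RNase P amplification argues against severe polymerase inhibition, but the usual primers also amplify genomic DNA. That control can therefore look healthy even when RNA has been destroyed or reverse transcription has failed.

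Inhibition therefore remains open, and the handling offers a direct way to test it. Does anything useful require that last vortex? Heating should already have released viral RNA into the liquid, while leaving coagulated protein, mucus and cells in amounts that vary by donor. With no extraction, mixing sends those solids into a reaction that is one eighth saliva. Letting them sink should remove some interference at little cost in template. This remains a suspicion, since nucleases could also have damaged the spike before heating, and laboratories differ in how much benefit they get from clearing the sample.

The next step is to finish mixing when the buffer is added, stand the tubes upright for at least five minutes, and transfer 5 µL from the top without disturbing the sediment. Compare these with vortexed aliquots of the same salivas before judging the method. For samples that still fail, add viral RNA after processing to separate persistent inhibition from earlier RNA loss. Better detection is moderately likely, although some misses may remain despite normal RNase P.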